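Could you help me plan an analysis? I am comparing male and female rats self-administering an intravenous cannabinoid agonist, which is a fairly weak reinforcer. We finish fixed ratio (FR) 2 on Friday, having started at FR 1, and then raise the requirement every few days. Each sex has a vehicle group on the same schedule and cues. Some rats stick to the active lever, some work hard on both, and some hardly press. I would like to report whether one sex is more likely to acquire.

Your most important decision is to keep the rats working hard on both levers. They may be getting all the drug they want without needing to choose. If they are commoner in one sex, dropping them could turn slower discrimination into apparent failure to acquire.

First, define substantial intake from each sex's vehicle group. For every rolling three-session window, calculate the upper 95% confidence limit, mean + t × SD/√n, using n controls and n − 1 degrees of freedom.

On Friday, exclude failed catheters and advance everyone above that limit. Rats also averaging two active presses per inactive press have already acquired. The others become late acquirers, with their demand data included, if they reach that ratio during escalation. Choose the scoring window today, and stop applying the intake limit once prices rise, because consumption will fall. Rats with low training intake or no eventual preference are non-acquirers.

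Finally, present proportions after FR 1, after FR 2, and including late acquirers. This approach rests on limited nicotine evidence, so score your vehicle rats for false positives and compare demand with and without the late group.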